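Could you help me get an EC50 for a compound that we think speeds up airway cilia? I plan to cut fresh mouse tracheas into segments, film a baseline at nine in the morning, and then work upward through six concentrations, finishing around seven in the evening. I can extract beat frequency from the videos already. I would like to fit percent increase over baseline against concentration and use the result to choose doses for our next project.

A hasty fit could give a convincing EC50 for an inactive compound. Your doses increase through the day, and untreated cilia in a glucose-containing bath speed up by roughly a third over twelve hours. Omitting glucose makes them slow instead, and serum-supplemented medium also drifts upward.

Prepare 150 mM NaCl, 4.15 mM KCl and 10 mM glucose, and use it from dissection onward, holding segments at 37–37.5 °C without added CO₂. Beating needs no added calcium, magnesium or buffer, although you must supply calcium or buffer if your compound depends on extracellular calcium or controlled pH.

Randomize the order of concentrations across separate segments. Film each beside a vehicle segment from the same mouse at the same hour. Calculate the response as 100 × (treated frequency / matched vehicle frequency − 1), and fit those values.

Support for this bath is thin, so first run a full day untreated alongside L-15 with 10% fetal bovine serum. Check pH, beating cell counts and bead flow as well as frequency.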